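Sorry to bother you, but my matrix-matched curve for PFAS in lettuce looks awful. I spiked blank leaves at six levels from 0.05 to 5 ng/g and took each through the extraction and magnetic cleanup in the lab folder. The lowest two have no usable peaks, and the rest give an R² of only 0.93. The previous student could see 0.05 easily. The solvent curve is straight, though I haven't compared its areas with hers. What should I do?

My best bet is that you are losing PFAS in the magnetic cleanup, but first compare your solvent areas with hers, since a curve can stay straight after a large drop in sensitivity. If yours are much lower, make fresh standards, check the acquisition settings against hers and, if they stay low, have the source cleaned.

If the areas match, spike blank lettuce in duplicate at the equivalent of 1 ng/g at three stages: before extraction, just before cleanup and into the final extract. Run these beside an unspiked extract and a matching solvent standard.

If only the final spike looks good, the loss is in cleanup or evaporation. Amine-coated beads can hold PFAS, so rinse the used ones with 1% ammonium hydroxide in methanol and analyse the rinse. If your analytes are there, add that rinse or use fewer beads, and ask whether her bead batch or acid addition differed. If your method loads the PFAS onto the beads and then washes them, analyse the discarded liquids too. Plain acetone or acetonitrile can release long-chain PFAS from magnetite coated with primary-secondary amine (PSA), though other beads may differ. If they are in an organic wash, collect it as your eluate. Otherwise, evaporate more gently and redissolve in at least 70% methanol.

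If even the final spike is low, you have ion suppression, which a fivefold dilution should relieve, and need fresh sorbent or a little graphitised carbon. If only the first is low, check your spiking and extract twice.

For the repeat curve, add labelled standards before extraction, pipette at least 20 µL per spike and use 1/x weighting. Should the beads remain erratic, switch to WAX cartridges.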